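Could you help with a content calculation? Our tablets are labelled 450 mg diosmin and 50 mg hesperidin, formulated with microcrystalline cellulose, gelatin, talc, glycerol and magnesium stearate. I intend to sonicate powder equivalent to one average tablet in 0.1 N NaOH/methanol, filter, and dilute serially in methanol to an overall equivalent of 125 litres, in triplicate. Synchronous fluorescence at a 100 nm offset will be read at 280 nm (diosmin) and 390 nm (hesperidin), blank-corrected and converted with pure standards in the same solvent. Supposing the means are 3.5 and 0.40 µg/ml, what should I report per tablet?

Report about 438 mg diosmin and 50 mg hesperidin per tablet, which is roughly 97% and 100% of the label claims. Give each with the standard deviation of your three preparations.

Your overall dilution corresponds to one tablet in 125,000 ml, so each 1 µg/ml represents 125 mg per tablet. For diosmin, 3.5 × 125 = 437.5 mg, and for hesperidin, 0.40 × 125 = 50 mg. No further weight correction is needed if the portion you took matches the average tablet mass.

The excipient that might give pause is gelatin, because proteins absorb near 280 nm and can fluoresce. However, even a rough allowance of 30 mg per tablet, all surviving extraction and filtration, would give only 0.24 µg/ml. Gelatin also has essentially no tryptophan, and its sparse tyrosine emits about 30 nm from its excitation maximum, so a 100 nm offset would collect very little of that light. The other excipients are either filtered out or effectively nonfluorescent, so the calculated contents stand.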